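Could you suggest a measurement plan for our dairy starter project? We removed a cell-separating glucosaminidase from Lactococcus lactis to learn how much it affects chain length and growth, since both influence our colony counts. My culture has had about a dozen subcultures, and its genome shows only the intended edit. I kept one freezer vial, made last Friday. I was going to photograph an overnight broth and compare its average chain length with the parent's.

Make the deletion again, and compare newly isolated mutants with their own subcultured descendants. A cell-separation mutant can recover considerably in around five passages with no suppressor showing up in its sequence, so Friday's vial may understate what the edit did. The evidence is descriptive and concerns an amidase in a different bacterium. This experiment will tell you whether your starter behaves similarly.

1. Collect several independent mutants, including pinpoint or gummy colonies, and freeze them straight away. These stocks matter more than anything else here. Include construction steps in your passage tally.

2. Note growth, texture and cell appearance that same day. Begin with agar, because an overnight broth could exclude the sickest isolates.

3. Subculture each mutant and the parent twelve times to match your present strain, saving vials along the way. Revive early and late vials together and let them regrow as little as possible.

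4. Examine them by light microscopy without vortexing. Record every chain length and tally clumps. An average can hide the disappearance of very long chains, which is the most telling change. Electron microscopy can also miss these when they clump.

5. Judge each property on its own. Unchanged stickiness, for instance, would not show that growth had stayed the same.

6. Sequence the early and late cultures, and restore the gene to check for rescue. This looks for extra mutations and confirms the gene's role, but cannot certify the original severity.

If the defect fades, give both results with their subculture numbers and treat the earliest as your best estimate. If the independent lines hold steady, older cultures are suitable for those properties. Inducible depletion could explore changes occurring before the first colony was picked.

Until then, describe your culture as passaged, with no secondary mutations detected and a possibly greater initial defect.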